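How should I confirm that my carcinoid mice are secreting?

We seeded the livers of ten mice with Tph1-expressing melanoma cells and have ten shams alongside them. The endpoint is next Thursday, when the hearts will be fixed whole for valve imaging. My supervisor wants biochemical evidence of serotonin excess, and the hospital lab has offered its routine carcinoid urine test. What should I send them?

**Best answer:** Ask them to measure serotonin itself. The routine test detects its metabolite 5-HIAA, which can stay near sham levels in mice even while the right heart valves thicken.

Collect each mouse's final 24 hours of urine and freeze it promptly. Request unconjugated serotonin by electrochemical HPLC or LC-MS/MS, plus creatinine. Calculate ln[serotonin (nmol/L) ÷ creatinine (mmol/L)], compare with your shams, and plot against tricuspid and pulmonary valve volumes.

Results vary between labs, so check both analytes in your samples, but don't reject the model over unchanged 5-HIAA.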